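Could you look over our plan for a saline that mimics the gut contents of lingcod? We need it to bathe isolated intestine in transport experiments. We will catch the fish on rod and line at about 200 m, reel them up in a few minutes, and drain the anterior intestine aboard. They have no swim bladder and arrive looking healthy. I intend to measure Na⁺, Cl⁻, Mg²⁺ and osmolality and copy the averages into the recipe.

Base the recipe on fish that have recovered from capture. Even without a swim bladder, a brief haul probably forces seawater into the intestine, so deck samples could give you too much NaCl, too little Mg²⁺ and too high an osmolality.

Put most of the catch straight into aerated seawater at bottom temperature. Sample at intervals from about nine days until values level off, since the minimum recovery time is unknown. Leave fish unfed and unhandled for four days beforehand. Check that gut and plasma osmolality nearly match, and use deck samples only as a capture-affected comparison.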